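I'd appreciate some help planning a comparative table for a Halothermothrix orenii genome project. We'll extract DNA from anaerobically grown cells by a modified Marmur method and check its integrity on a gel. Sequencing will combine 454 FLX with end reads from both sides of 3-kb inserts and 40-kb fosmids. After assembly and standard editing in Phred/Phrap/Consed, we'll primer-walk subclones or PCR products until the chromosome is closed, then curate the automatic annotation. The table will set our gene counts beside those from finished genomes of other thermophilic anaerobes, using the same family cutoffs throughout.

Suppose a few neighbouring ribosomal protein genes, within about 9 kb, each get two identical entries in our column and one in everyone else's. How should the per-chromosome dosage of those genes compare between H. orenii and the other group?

H. orenii should have twice the dosage: two copies of each gene per chromosome, against one in the others.

Identical neighbouring entries could suggest that one region was assembled twice, but that error is unlikely to survive your finishing. The 40-kb fosmids can span even two tandem 9-kb copies and anchor in unique sequence. A false copy would leave inconsistent mate pairs, roughly halved read depth and an unsupported junction. The comparison genomes are also finished and counted with the same cutoffs, so their single copies are credible.

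Enter the counts as 2 versus 1, most simply explained by a recent segmental duplication.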